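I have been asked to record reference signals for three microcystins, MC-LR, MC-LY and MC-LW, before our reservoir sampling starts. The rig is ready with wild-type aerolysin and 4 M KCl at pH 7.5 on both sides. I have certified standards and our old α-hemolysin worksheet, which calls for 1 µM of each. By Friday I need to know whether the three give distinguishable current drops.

I shouldn't copy that concentration. Aerolysin catches these peptides readily and can keep them for hundreds of milliseconds. Excess produces two-level blockades that often never clear, spoiling the depths I want to compare.

I'll run each standard separately in cis, with MC-LR at 50 nM and MC-LY and MC-LW at no more than 25 nM. I'll use 160 mV throughout, because the hydrophobic pair lingers at 100 mV. If counts disappoint me, I'll read the trace first. Stepped or stuck events mean diluting and checking the voltage, while clean ones mean recording longer.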